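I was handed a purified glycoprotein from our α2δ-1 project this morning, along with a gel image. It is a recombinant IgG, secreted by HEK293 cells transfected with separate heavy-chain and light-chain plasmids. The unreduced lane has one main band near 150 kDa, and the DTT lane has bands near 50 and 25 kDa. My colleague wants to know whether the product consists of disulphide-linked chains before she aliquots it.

I am being asked to infer linked chains from a band that moves down with DTT, so I should consider whether that inference is safe here. It fails for soluble, C-terminally truncated α2δ-1 from these same cells. That protein is translated as one chain and can remain mostly uncleaved while running about 20 kDa lower after reduction. If that were in the tube, I would check whether the reduced main species kept its C-terminus and its measured mass.

This product, though, is encoded on two plasmids. Its heavy and light chains are separate from the moment they are made, so there is no uncut precursor joining them that could fool me. I can read the gel in the ordinary way.

First, I'll confirm that both lanes came from the same preparation and check the band positions against the ladder. Approximate sizes are enough, particularly as glycans and intact disulphides affect migration.

Second, I'll assign the reduced bands. The one near 50 kDa fits the heavy chain, and the one near 25 kDa fits the light chain. I expect the heavy band to stain more strongly, because it holds about twice as much protein by mass.

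Third, I'll check the sum. Two heavy chains and two light chains give 2 × 50 + 2 × 25 = 150 kDa, matching the unreduced band. Since that assembly survives SDS and comes apart with DTT, disulphides hold it together.

Fourth, I'll look over the unreduced lane for free chains or partial assemblies and note any that are visible.

Finally, I'll send her the apparent sizes and say that the main product is an assembled IgG with disulphide-linked heavy and light chains. This question needs no terminal-tag blot or mass spectrometry, and she can go ahead with aliquoting.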